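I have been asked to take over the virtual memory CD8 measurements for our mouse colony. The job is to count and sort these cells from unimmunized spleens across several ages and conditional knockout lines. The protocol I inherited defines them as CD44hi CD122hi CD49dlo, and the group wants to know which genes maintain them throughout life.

I should separate this gate by Ly49 before I count or collect anything. It contains a sizable Ly49+ regulatory population that crests in middle age and appears to manage without T-bet. The Ly49− virtual memory cells keep rising with age and evidently need T-bet. If I pool them, I could exaggerate an age effect or miss much of a knockout effect, even with good controls.

I will reserve a channel for clone 14B11, gate live CD3+ CD8β+ singlets, and apply the inherited markers. Naive CD8 cells and NK cells will show me where negative and positive Ly49 staining fall. Each mouse gets its own Ly49+ fraction, f, and its virtual memory frequency is the old gate frequency × (1 − f). I will sort the two fractions into separate tubes and report both per spleen.

Not every lab sees this pattern, and it rests on C57BL/6 spleens. I will test fixed aliquots for Helios enrichment in the Ly49+ fraction, which I should describe only as enriched for regulatory cells.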